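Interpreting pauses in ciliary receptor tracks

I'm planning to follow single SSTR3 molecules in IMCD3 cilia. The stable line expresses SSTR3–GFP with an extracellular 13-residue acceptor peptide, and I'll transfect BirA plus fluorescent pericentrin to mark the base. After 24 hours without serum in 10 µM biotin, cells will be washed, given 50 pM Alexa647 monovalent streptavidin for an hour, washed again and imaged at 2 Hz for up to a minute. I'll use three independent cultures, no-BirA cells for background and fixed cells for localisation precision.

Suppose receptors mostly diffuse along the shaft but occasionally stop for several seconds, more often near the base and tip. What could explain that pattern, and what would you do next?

Let's first ask whether we could have made these pauses ourselves. Monovalent streptavidin can't crosslink receptors, and leftover biotin would block labelling, giving fewer tracks without stopping them. Streptavidin stuck to glass or cell surfaces could look stationary, but it would rarely diffuse along a cilium before and afterwards, and our no-BirA cells will show that background. GFP dimerises only weakly, and Alexa647 blinking gives gaps. Excess pericentrin could disturb the base, so we'll choose dim cells, but it hardly explains stops at the tip.

Geometry deserves a look too, because a segment tilted towards the objective compresses apparent movement. With a rough diffusion coefficient of 0.1–0.3 µm²/s, we expect about a micrometre of travel in three seconds. A closed end alone won't hold a receptor within localisation error that long, so flat, in-focus cilia should make real stops clear.

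We'd therefore favour transient binding or confinement: interactions with the transition zone or periciliary structures at the base, and with BBSome or intraflagellar transport (IFT) assemblies being remodelled at either end. Next we'd compare pause frequency per unit time in each region with simulated diffusion including our localisation error. Then we'd co-image IFT88, reassigning a colour channel, and test whether somatostatin or BBSome loss changes dwell times.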